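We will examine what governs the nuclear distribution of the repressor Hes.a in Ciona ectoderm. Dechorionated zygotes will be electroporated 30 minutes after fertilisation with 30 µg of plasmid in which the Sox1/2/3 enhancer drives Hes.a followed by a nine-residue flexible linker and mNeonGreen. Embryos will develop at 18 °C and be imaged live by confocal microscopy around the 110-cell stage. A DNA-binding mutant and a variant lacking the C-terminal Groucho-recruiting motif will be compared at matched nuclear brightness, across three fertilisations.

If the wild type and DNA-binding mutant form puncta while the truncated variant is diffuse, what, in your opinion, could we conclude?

The three proteins share an enhancer, linker and fluorophore, and matching nuclear brightness makes concentration an unlikely explanation for their different distributions. The tag's effect need not cancel, however, because the Groucho-recruiting WRPW motif normally sits at the extreme C terminus, and a fusion there could hinder it. If the motif were fully masked, the wild type should resemble the truncation. The supposed difference shows that this region still functions in the fusion, and partial masking would tend to shrink the contrast. The diffuse variant also argues against mNeonGreen clustering on its own.

The DNA-binding mutant could dimerise with endogenous Hes.a and be carried to chromatin indirectly. That is unlikely to account for its puncta, since efficient binding by a basic helix-loop-helix dimer requires both basic regions, and the electroporated protein is probably in excess. Its puncta nevertheless need not occupy the same sites as those of the wild type.

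Finally, brightness matching equates the constructs with one another but does not equate them with native Hes.a. Overexpression could enlarge puncta or make them visible, which limits claims about the endogenous protein. It cannot explain why removing a short motif abolishes them at the same concentration.

The reasonable conclusion is that, at these expression levels, Hes.a puncta require the C-terminal Groucho-recruiting motif but do not require the protein's own DNA-binding activity. An intact DNA-binding domain is insufficient to form them. Assembly through Groucho, which itself oligomerises, is the likeliest mechanism, and could be confirmed by colocalisation and by restoring puncta through direct tethering of Groucho to the truncated protein. Whether the puncta are liquid condensates or sites of repression would require separate measurements.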